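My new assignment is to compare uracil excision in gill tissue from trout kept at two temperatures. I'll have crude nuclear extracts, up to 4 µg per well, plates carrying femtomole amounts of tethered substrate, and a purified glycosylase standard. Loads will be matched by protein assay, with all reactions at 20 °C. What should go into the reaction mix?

Unequal tissue yield is the obvious concern, but matching protein loads takes care of it.

More troubling is that I can't add the enzyme without adding everything extracted with it. When some of that material opposes detection, a generous sample can read lower than a small one. I remember that sheep nasal swab extracts can inhibit PCR so much that diluting them uncovers infections.

My inhibitors would be nuclear proteins crowding onto the tiny amount of DNA. I could end up calling both groups inactive while my standard looked fine.

That's only a suspicion for trout. In cultured-cell extracts, though, excision fades above around 0.5 µg per well, probably from this crowding, and is slight even below that, so dilution alone won't do. What restores proportional activity is spare DNA as a competitor.

My mix will therefore start with 1 µg/ml herring sperm DNA, for standards too. At 4 µg of extract I'll vary it from zero upward, settling on the least that gives maximal cleavage without affecting the standards. Before running every fish, I'll check that halving the extract halves the calculated activity.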